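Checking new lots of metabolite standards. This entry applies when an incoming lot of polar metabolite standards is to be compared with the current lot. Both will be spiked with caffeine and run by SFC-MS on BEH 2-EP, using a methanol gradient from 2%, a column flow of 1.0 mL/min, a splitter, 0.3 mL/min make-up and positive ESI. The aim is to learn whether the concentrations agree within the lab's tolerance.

The column is BEH 2-EP, and that settles the choice of starting conditions. On Torus Diol and 2-PIC, caffeine eluting early from a 2% start gives MS areas with about 15% RSD, even with make-up flow and stable retention. On BEH 2-EP the same start gives precise areas, so the ordinary procedure applies.

1. Confirm that the installed column matches the method, and record it. Caffeine's precision at a low start depends on which column is fitted.

2. Dilute both lots to the same nominal concentration in the same diluent. Diluent affects peak shape in SFC, and a mismatch could distort the comparison.

3. Add an equal amount of caffeine from one stock to every vial. Each result is divided by its area, so a spiking error would look like a difference between lots.

4. Equilibrate at 2% modifier and 1.0 mL/min, with make-up at 0.3 mL/min. The low start retains caffeine, and the make-up supplies liquid to the spray.

5. Run a blank, followed by the usual replicate suitability injections. These reveal contamination and everyday instrument faults before samples are committed. If areas scatter in both MS and inline UV, examine the diluent, injection volume, points per peak and integration.

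6. Inject the two lots alternately, allowing the same re-equilibration time after each gradient. Alternating keeps slow drift from favouring either lot, and equal equilibration keeps retention consistent.

7. Integrate all runs with the same settings and divide each metabolite's area by the caffeine area from that injection. This corrects for small differences in the volume injected.

8. Divide the new lot's mean ratio by the current lot's mean ratio and multiply by 100. This expresses each component as a percentage of the material already in use.

Run the method from 2% as written, and accept the lot if every component falls within tolerance.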